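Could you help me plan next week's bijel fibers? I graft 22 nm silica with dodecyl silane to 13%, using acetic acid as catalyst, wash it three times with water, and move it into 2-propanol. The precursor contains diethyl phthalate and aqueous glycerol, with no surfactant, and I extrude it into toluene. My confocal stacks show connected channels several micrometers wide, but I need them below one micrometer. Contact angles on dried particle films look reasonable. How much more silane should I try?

Bring the washed particles to pH 8 while they are still in water. Three washes leave an acetic acid grafting batch near pH 3, and that last aqueous pH influences particle charge even in 2-propanol. Correcting it can make domains roughly ten times finer.

1. Keep your 13% grafting, since too much silane can coarsen the network. Set aside an unadjusted portion as a control.
2. Add 0.1 M NaOH to the rest until the meter reads 8. Go slowly, because silica dissolves above pH 10.
3. Centrifuge and redisperse twice in 2-propanol, ending at 30–40 wt% solids. Check that particles remain near their primary size and have slightly more negative electrophoretic mobility than the control.
4. Extrude near-critical precursors containing 16 wt% particles, and measure pores from center to edge.
5. Fine-tune pH and grafting together, including 17% at pH 7.

Your contact angles will barely register this change. You might also expect weakly charged particles to adsorb faster and jam finer channels, but that predicts the wrong direction here. The mechanism is unproven, so let the images decide.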